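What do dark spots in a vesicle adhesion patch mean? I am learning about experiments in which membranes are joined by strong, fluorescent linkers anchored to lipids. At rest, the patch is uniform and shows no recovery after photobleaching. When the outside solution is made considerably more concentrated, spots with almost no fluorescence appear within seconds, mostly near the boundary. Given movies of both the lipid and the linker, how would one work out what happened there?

They are probably water blisters that have shoved intact bonds out of the way. That is compatible with the bleaching result, which shows only that thermal agitation is too weak to mix the layer. As a blister lifts the membrane, it stretches nearby bonds, and they can shed that energy by sliding to where the gap is narrow. This drive greatly exceeds ordinary diffusion, so assuming that the bonds must have ruptured in place can mislead you.

First, look for a lipid dome at every spot. Next, outline the adhered area in each frame, allowing for expansion. Subtract background, sum the linker intensity and correct for imaging fade. If the sum holds as spots open, that favours displacement, whereas a fall suggests breakage. Do not rely on mean brightness or bright rims, as the remaining contact may hardly brighten. Conservation has been checked in relatively few vesicles, so your own test matters.

The peripheral location fits crowded linkers, which slow transport through the gap and keep blisters small. Use early frames, because after several minutes bonds may arrest again or break.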